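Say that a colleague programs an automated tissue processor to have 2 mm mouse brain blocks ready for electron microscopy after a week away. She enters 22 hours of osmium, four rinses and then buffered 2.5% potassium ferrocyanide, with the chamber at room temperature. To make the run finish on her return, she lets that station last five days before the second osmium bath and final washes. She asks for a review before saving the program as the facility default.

The five-day station has to change. Ferrocyanide keeps removing osmium from brain, from the surface toward the centre, so it cannot serve as a holding solution. Exposure of about that length can disintegrate tissue, although the five-day figure comes from just one case.

Cutting the station to 90 minutes would be a poor repair, as that can leave gradients at 2 mm. A bath of 17–22 hours at room temperature, followed by further osmium, can produce uniform, high contrast despite the metal loss.

She should enter a protocol validated for these blocks from beginning to end, including its rinses and temperatures. If none fits the machine, she should fully process same-sized spares with only the ferrocyanide station varied, using 1.5, 6, 12, 18 and 24 hours. Electron micrographs of each edge and core will show which setting, if any, suits both. If none does, she needs another protocol.

For the week away, she should move the start date or have someone collect the blocks, and save only a validated or tested schedule as the default.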